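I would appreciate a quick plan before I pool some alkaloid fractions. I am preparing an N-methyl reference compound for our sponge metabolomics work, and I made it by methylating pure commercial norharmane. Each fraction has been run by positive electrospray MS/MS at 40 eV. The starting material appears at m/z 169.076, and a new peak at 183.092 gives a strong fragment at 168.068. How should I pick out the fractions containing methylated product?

Most people would look first for loss of •CH₃, and that is appropriate here. The reading becomes unreliable with pyrroloiminoquinones, whose core can apparently rearrange and eject •CH₃ or CH₄ despite carrying no methyl. You started from pure norharmane, a β-carboline, so your fractions do not contain that core.

Your product is one CH₂ heavier than the starting material, and its 15.024 Da loss fits the methyl you added. Track the transition from 183.092 to 168.068, pool the clean fractions sharing that retention time, and confirm by routine NMR which nitrogen reacted.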